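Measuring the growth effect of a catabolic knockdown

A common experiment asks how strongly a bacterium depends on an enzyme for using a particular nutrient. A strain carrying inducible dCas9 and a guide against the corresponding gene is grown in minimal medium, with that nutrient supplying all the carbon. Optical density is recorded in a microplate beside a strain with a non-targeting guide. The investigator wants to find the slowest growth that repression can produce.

A quick experiment with inducer present from the start can understate the defect. Genetically identical cells differ in knockdown, and induction during lag may allow the least repressed to dominate. Inducing once growth on the substrate is established can give a minimum rate nearly twofold lower, provided enough growth remains to dilute the enzyme already made.

1. Wash an uninduced exponential preculture, dilute it to an OD600 of 0.1 in assay medium, and dispense 180 µL per well. Treat the non-targeting strain identically.
2. Induce one set of wells immediately for comparison, and read the plate every 15 minutes.
3. Induce the main set when ln(OD) begins to rise linearly. Go by the curve, since lag varies. Using blank-corrected readings from the same instrument, confirm that log2(expected plateau OD / induction OD) exceeds three.
4. For each induction, add 20 µL of tenfold stock, such as 2.5 mM IPTG for 0.25 mM final. Give uninduced wells 20 µL of water.
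5. Record for at least 24 hours in total. Expect little change for a doubling or two and a strong effect after about three. Very stable proteins can require more than six.
6. Calculate slopes of ln(blank-corrected OD) against time in short sliding windows. A single fit conceals the delayed slowdown, and final OD may equal that of the control.
7. Compare the lowest post-induction slope with the pre-induction slope and with the induced non-targeting control at similar density. This separates repression from substrate exhaustion.
8. Confirm that added glucose restores growth, as expected for a catabolic block.

If neither schedule slows growth, try stronger dCas9 expression. Evidence for the timing advantage is narrow and its mechanism is unproven, so let the comparison wells decide for each target. The advantage may not apply when the aim is the longest lag, and pre-induction on a permissive carbon source remains untested.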